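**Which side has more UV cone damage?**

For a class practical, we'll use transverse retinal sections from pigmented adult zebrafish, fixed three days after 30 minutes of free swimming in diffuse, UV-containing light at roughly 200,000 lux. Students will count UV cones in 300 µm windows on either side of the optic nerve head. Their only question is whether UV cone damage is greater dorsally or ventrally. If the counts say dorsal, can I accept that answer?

**Best answer:** Yes. For UV cones under those conditions, the windows give the right direction.

The time to worry is when someone uses them to assign rod damage to a retinal half. The nerve is located ventral to the middle of the section, and rod counts beside it show only dorsal loss, although the narrow central lesion is mostly ventral when measured from the arc midpoint. Most of that band probably sits between the two points. That question calls for halving the traced arc and measuring the lesion from there.

Your students are scoring only UV cones, whose lesion is much broader and reads as mainly dorsal by either approach. The ventral window does miss substantial damage in the ventral half, so a normal count there doesn't mean that half is intact. It still leaves the answer to your question unchanged.

Have them count both windows, label the values as dorsal and ventral to the nerve, and compare the loss. Give full credit for "mainly dorsal."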